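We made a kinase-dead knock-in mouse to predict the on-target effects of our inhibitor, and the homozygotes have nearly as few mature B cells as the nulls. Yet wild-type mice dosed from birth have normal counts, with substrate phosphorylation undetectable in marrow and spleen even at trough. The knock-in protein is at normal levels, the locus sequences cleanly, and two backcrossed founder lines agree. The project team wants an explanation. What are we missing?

My best bet is that the mutation removes more than catalysis. B cell development may need the kinase as a scaffold, and even a conservative kinase-dead substitution can disrupt nucleotide binding or the conformation that partners recognize, despite normal folding and protein levels. Inhibited wild type could retain that function, so the knock-in would overpredict the drug's effects. This doesn't hold for every kinase or substitution, so test it for yours.

The main alternative is residual activity under drug. Undetectable phosphorylation of one substrate in bulk tissue could conceal the few percent that progenitors need. Less likely, since marrow continually makes B cells, is a requirement before birth that dosing missed.

Start by locating the developmental block by flow cytometry. At that stage, measure stimulated phosphorylation, ideally of two substrates, in dosed mice at trough, using nulls as the floor and avoiding drug washout during preparation. In parallel, compare partner co-immunoprecipitation and thermal stability for wild type, inhibited wild type and mutant. Titrate ATP against purified wild type and mutant too, since a thermal shift at one concentration can hide a large affinity loss.

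The most decisive test is to reconstitute null progenitors with wild type and several different dead alleles, such as catalytic lysine and aspartate substitutions, at matched expression. Try two replacements for the aspartate, since they can behave differently, and give most weight to the allele closest to wild type in ATP affinity and regulation. Rescue by any verified inactive allele shows catalysis is dispensable, unless that allele bypasses the normal requirement, so watch for effects exceeding wild type. If all fail, try higher exposure or a second inhibitor series, and use an adult-inducible knock-in to test timing.

Tell the team that this regimen spares B cell numbers, but deeper inhibition or another binding mode might not. Check immunization responses too, since normal counts don't establish normal function.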